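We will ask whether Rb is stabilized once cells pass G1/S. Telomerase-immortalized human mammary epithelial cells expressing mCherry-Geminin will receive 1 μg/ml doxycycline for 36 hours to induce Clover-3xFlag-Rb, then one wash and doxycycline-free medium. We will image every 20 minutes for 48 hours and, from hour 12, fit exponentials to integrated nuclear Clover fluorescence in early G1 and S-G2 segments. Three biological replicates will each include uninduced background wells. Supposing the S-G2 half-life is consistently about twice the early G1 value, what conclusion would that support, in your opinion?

A twofold difference in half-life means that fluorescence is lost half as fast in S-G2. The question is whether anything other than slower Rb degradation could produce that change.

The strongest alternative is continued synthesis. One wash may leave some doxycycline, and residual expression could rise after the transgene replicates. With illustrative half-lives of 6 and 12 hours, the loss rates are about 0.12 and 0.06 per hour, so extra synthesis would have to replace half of the protein degraded throughout S-G2. The 12-hour delay allows several lifetimes of a typical transcript and ample time for Clover maturation. Substantial ongoing expression would also reveal itself as traces levelling off above the uninduced background, with apparent half-lives lengthening through the movie. This deserves checking, but is unlikely to explain a consistent twofold difference in traces that keep decaying.

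The readout offers less room for an artefact. Integrated fluorescence is not diluted by nuclear growth, and bleaching adds a similar loss rate in both phases, which would shrink the ratio. Fitting could mislead if segments included mitosis or if S-G2 segments were always later and nearer background. An asynchronous culture supplies both phases at the same times after washout, so the existing data can test this. Nuclear Clover alone, expressed from the same promoter, would be a useful confirmation that the system has no phase bias.

The result would support the conclusion that tagged Rb is stabilized after G1/S, being degraded at roughly half its early G1 rate. It would not identify the mechanism or place the switch exactly at G1/S, since late G1 is not fitted. Extending the conclusion to endogenous Rb is reasonable, although the measurement itself concerns an induced fusion protein.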